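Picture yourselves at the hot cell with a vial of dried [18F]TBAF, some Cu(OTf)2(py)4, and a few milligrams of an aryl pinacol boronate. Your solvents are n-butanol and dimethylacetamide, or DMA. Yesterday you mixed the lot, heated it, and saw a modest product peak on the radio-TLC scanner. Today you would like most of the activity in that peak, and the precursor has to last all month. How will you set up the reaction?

Conversion in this chemistry depends on which reagents meet first. Give copper time alone with fluoride and, at low loading, you may get about twice the conversion. Perhaps a copper–fluoride complex forms and eases transmetalation, although that is unproven. If you premix copper with boronate, or add copper last, you skip that step and may wrongly conclude that you need more precursor.

So dry your fluoride with just 0.75 µmol of tetrabutylammonium bicarbonate and take it up in 200 µL of butanol. Add 4.9 mg of copper complex in 100 µL of DMA. Now stir for five minutes at room temperature, with no boronate present. Please underline that. Afterward, add 7 µmol of boronate in 300 µL of DMA, give it ten to fifteen minutes at 110 °C, cool it, and add 1 mL of water.

We don't know how widely this carries over, and five minutes is simply a working value, so repeat your own reaction with and without the wait. And don't expect it to rescue a crowded, ortho-substituted ring.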